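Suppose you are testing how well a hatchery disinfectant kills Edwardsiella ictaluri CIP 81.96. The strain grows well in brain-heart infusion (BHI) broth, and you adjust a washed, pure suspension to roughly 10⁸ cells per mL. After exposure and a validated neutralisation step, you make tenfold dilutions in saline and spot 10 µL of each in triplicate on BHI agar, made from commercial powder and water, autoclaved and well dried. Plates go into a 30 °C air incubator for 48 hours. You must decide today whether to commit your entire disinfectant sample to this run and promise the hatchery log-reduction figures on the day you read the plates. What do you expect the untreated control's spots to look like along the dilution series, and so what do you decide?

At 10⁸ cells per mL, an undiluted spot holds about a million cells. If each grows independently, you should see confluent early spots, about a hundred colonies at the fourth dilution and ten at the fifth. Good growth in broth, however, does not show that a lone cell can grow on this agar.

Brief washing and dilution in saline should be tolerated, and neutralisation is validated. Thirty degrees suits the species, although colonies may be small at 48 hours. Drying concentrates the surface salts a little, probably too little to matter.

The autoclave does more than sterilise, though. BHI contains glucose and phosphate, and heating these with agar and peptones can generate peroxide, with more forming as plates stand in air. A crowded spot shares its detoxifying enzymes and clears that burden, whereas an isolated, washed, slow-growing cell faces it alone. The species is normally catalase positive and BHI is a conventional medium, which is reassuring, but neither guarantees that single cells of this strain will recover.

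If they cannot, growth would stop abruptly along the series, without the usual tenfold thinning into countable colonies. You would have no starting count, and a disinfectant that merely pushed survivors below the necessary density would appear to kill everything. Injured survivors would probably be more vulnerable still, and your sample would already be gone.

My forecast is therefore solid growth in the dense spots, then a sudden drop to blank or nearly blank spots where countable colonies belong. I hold that only a little more likely than a normal series, but I am confident it is too likely to stake the whole sample on. Keep the disinfectant and make no promise today. Run the untreated series first on your plates, with and without catalase spread on the surface, and commit once a medium gives proportional counts near the expected number at 48 hours.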